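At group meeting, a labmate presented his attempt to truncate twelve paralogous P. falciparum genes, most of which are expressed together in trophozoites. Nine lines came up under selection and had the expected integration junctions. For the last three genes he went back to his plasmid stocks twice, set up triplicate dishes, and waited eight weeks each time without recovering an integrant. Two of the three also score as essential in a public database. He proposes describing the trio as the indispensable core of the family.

The telling detail is that these are paralogues expressed at the same time. Such genes may substitute for each other, so few are likely to be individually essential, and technical failures can make up most of the missing mutants. His extra dishes do not resolve this, as they all shared the same plasmids and loci.

He should begin by multiplying his twelve targets by f, the rate at which dispensable genes resist disruption. A working value of one in six predicts two failures, and he has three. That value is only loosely known, so our own attempts on known dispensable genes would be a better guide. Taking the essential fraction p as 0.1, and assuming essential genes never give integrants, p / [p + (1 − p)f] gives each of the trio only about a 40% chance of being essential.

Above all, then, his slide should read "Undetermined (no integrants recovered)". He should check whether anyone has a verified knockout of these genes. The database scores can sit in a separate column, since transposon screens do flag some dispensable genes as essential. A reported knockdown defect would deserve similar reserve.

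His next cultures should be conditional lines. He can flank each gene's critical region with loxP sites, induce DiCre, and establish by PCR that the region is gone, along with the protein if it is detectable. He should then track induced and mock-treated parasites through about four cycles.

If proliferation ceases, "Essential" is justified, preferably with a second clone or method agreeing. If it continues, the gene joins the other nine as "Dispensable in vitro", each annotated with how it was inactivated and, separately, how fast the mutant grows. Any gene he does not test remains undetermined and cannot count towards a core. Even the finished labels will describe only single losses during asexual growth in our culture conditions.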